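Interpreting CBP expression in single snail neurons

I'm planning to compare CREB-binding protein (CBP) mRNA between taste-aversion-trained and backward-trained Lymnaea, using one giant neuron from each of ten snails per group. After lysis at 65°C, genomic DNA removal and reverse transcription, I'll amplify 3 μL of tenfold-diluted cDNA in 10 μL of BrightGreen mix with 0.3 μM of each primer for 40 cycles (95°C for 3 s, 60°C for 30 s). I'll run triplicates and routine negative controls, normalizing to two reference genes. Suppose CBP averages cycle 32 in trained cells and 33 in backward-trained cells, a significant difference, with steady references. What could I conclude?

Following the RNA from cell to well, losses during lysis, DNA removal and reverse transcription should affect both groups similarly, and your references track most of them. Dilution then leaves little template, perhaps tens of copies per well at these cycles as a rough estimate. That adds sampling noise, but it doesn't favour trained cells.

At the last step, BrightGreen reports any double-stranded DNA, so primer dimers or off-target products could count as CBP. To create your difference, they would need to contribute about as much signal as CBP itself, preferentially in trained samples. Dimers that strong should also appear in your no-template controls, and a shared background would tend to shrink the gap. Blanks cannot reveal off-target amplification from cDNA, so confirm a single product by melt curve or gel, although a training-specific artefact is unlikely.

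With clean negatives and the expected product, you could conclude that CBP mRNA is roughly twice as abundant in this neuron after taste-aversion training as after backward training, or about 1.9-fold at 90% efficiency. That supports regulation that depends on pairing order. It doesn't show that CBP protein changes or causes the memory, and you would need naive snails to distinguish a rise after forward training from a fall after backward training.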